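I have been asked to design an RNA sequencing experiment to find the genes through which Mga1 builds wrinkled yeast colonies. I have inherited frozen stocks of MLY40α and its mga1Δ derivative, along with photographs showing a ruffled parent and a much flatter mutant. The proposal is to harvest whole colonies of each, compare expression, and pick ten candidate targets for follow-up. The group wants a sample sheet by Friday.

My target list will only mean something if the flattening is due to MGA1 alone, and with this parent I doubt it. Unlike MLY41a, MLY40α has the 1216G>T nonsense change in RIM15. It looks almost normal, but it turns the weak mga1Δ phenotype into a strong one. I could spend the budget profiling a double mutant, and the matched parent would give me no warning.

First I will sequence RIM15 in our stocks. Then I will delete MGA1 in verified MLY41a and put that pair on the sample sheet. Before harvesting, I will score them blind on day six on yeast extract and peptone agar with 0.5% glucose, expecting little difference.

If the group wants to explain the flat colonies, I will cross the new knockout to a differently marked rim15Δ strain and sample several segregants of all four genotypes. I will use only MATa segregants, since MATα lowers complexity slightly by itself.

The known synergy rests on qualitative colony scores, so I must test whether it extends to expression.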